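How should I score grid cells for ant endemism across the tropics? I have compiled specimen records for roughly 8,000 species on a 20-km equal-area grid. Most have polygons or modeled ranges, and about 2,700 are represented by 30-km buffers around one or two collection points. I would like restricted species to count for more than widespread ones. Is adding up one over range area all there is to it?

That would partly map where ant collectors have stopped. Single records usually understate ranges, yet one buffer gets 35 times the weight of a species covering 100,000 km². Flooring the area at two buffers still leaves 18 times.

You need a far larger correction. Weight each species by 1/(area + 60,000 km²), which cuts the ratio to 2.5. The constant is an unvalidated starting point, so also try 0, 5,000, 15,000, 30,000 and 120,000. Keep the lowest that mostly clears the buffer-sized dots without erasing small centers you have good evidence for.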